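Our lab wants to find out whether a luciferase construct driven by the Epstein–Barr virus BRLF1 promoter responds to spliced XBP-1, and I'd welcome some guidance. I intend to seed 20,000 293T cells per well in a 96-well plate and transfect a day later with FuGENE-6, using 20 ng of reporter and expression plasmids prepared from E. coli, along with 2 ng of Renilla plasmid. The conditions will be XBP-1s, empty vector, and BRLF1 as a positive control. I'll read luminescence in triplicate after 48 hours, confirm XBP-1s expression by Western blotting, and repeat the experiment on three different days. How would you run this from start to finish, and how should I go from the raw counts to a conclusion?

Let's start with what our DNA looks like. Plasmid from E. coli lacks CpG methylation and native viral chromatin, whereas latent EBV is often heavily methylated. That would matter for BZLF1, which prefers methylated sites in this promoter. But neither XBP-1s nor BRLF1 needs methylation to activate transcription, and we are asking about the construct, so the material suits the question.

We also rely on Renilla staying steady, and either activator could shift its promoter. A twofold fall would fake a twofold induction, so we inspect both raw channels and include a promoterless firefly reporter with and without XBP-1s.

We seed 20,000 cells and transfect the next day from master mixes, using 20 ng each of reporter and expression plasmid, 2 ng of Renilla, and about 3 µl of FuGENE-6 per µg of DNA. We include untransfected wells for background and a scaled-up parallel transfection for the blot. At 48 hours we lyse in about 20 µl of passive lysis buffer for 15 minutes, then read firefly followed by Renilla in a white plate, within the linear range.

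We subtract background, divide firefly by Renilla for each well, average the triplicates, and divide by that day's empty-vector mean. We then analyse the three log fold changes and report their geometric mean and confidence interval. If XBP-1s consistently raises both raw firefly and the ratio, beyond any backbone effect, the construct responds. If it stays flat while BRLF1 works and XBP-1s is expressed, we report no detectable response in 293T cells.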